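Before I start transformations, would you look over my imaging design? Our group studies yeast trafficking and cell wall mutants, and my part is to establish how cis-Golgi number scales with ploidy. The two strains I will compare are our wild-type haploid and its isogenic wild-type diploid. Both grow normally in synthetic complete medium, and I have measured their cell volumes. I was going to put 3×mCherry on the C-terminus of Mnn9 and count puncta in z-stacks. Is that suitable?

Yes, go ahead with Mnn9. It becomes a poor marker when a mutation impairs glycosylation or Golgi recycling. In that setting, cells that grow normally may still fail to tolerate a tagged mannosyltransferase subunit, and the protein can be depleted from cisternae that are still there. Your two strains are both wild type and differ in ploidy, so there is no impaired pathway to steer around and no reason to develop another marker.

Tag MNN9 in haploids of both mating types and verify the junctions by PCR. Mate them to make the diploid, so that both of its copies carry the tag. Leaving one copy untagged would dim the puncta and make the comparison uneven.

Grow the haploid and diploid to mid-log phase in the same medium and image them in the same session. Make the stacks deep enough to cover the larger diploid cells, and hold exposure and spot detection settings constant. Report puncta per cell and per unit volume, comparing cells at similar bud stages across independent cultures.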